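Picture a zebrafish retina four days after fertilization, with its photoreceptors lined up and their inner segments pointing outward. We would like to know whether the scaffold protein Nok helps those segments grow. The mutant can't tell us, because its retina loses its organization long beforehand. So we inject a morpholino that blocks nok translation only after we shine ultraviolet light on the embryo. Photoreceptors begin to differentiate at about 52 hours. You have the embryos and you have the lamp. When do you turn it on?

Many of you will say 50 hours. But think of closing the tap on a bath that drains slowly. The tub stays full for a long time. Here the morpholino must come free and find its message, and then the old protein must drain away. For polarity proteins, expect that to take most of a day. Even at 42 hours you may see next to nothing and dismiss a gene that matters.

So write down step one: uncaging time equals onset minus lead. Take 22 from 52, and you get 30 hours. Yes, the retina still needs Nok then. But there is still water in the bath, probably enough to get the layers started.

Step two is to prove that your switch works. Anneal the morpholino to its light-sensitive sense strand, about one to one, and irradiate at five hours. Adjust the exposure until the embryos resemble conventional morphants.

Step three is a pilot at 24, 30, 36 and 42 hours. You want the latest time that gives a solid phenotype and leaves the layers intact. My bath is a plausible explanation with thin evidence behind it, and a short-lived protein could need far less time. Stain for Nok at 52 hours before you believe that nothing happened.

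Step four is to keep some injected siblings away from the lamp right up to fixation, since cages can leak over days.

In step five, you ask whether the photoreceptors are there at all. Count them, and then measure from the outer limiting membrane to the inner segment tip. Divide by the distance from the outer plexiform layer to that tip, and report both the fraction and the count.

And if you really must wait until 50 hours? That is step six: you need something that inhibits the protein itself, as a drug can for a kinase.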